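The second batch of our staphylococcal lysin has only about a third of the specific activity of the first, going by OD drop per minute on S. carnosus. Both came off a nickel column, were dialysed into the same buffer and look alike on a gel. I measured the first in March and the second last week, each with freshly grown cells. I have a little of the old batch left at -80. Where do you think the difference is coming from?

The cells are my first suspect. Lysis rates can differ severalfold between cultures, so measurements made months apart don't yet show that the batches differ.

Thaw the old batch on ice, spin both, and remeasure their concentrations by the same method. Then run them side by side on one cell suspension, using three or four twofold dilutions in triplicate. Compare initial slopes only where rate is proportional to dose. The result should point to one of these causes.

1. If both are now equally low, the assay has probably shifted. Check harvest OD, medium lot, salt, pH, temperature and starting turbidity, and match the March enzyme dose, since a saturating dose lowers apparent specific activity. The old batch could also have decayed, but landing on the same value would be a coincidence.
2. If the gap closes after remeasuring protein, it was a concentration error. Nucleic acid, residual imidazole and aggregates all inflate A280, so check the 260/280 ratio and confirm by Bradford.
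3. If the old batch still wins, the new one probably contains inactive protein, which looks normal on an SDS gel. For a CHAP domain, try 1 to 5 mM DTT and 1 mM calcium, as the catalytic cysteine is vulnerable to oxidation and leached nickel. For an amidase or M23 domain, try 10 to 50 µM zinc. Test these separately in a phosphate-free buffer.
4. If additives don't help, look for aggregation by size exclusion and assay the main nonaggregated peak.

Should the new batch stay weak, remake it with expression at 18 °C and desalt straight after elution. It is still usable for routine lysis if you dose by activity.

Split the remaining old batch into single-use aliquots at this thaw. From now on, include a reference aliquot in every assay and report activity relative to it, ideally using one large frozen batch of cells.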